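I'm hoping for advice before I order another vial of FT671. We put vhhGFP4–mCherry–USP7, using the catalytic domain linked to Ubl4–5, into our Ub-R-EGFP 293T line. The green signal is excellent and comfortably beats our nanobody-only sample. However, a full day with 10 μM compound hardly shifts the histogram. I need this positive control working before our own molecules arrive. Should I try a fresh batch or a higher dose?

Change the nanobody first. Tightly tethered USP7 can protect this reporter even when catalysis stops, so your FT671 may be working perfectly. The nanobody alone underestimates that protection.

Make vhhGFP4 R35Q, which loosens binding while keeping useful recruitment. With both the original and mutant nanobodies, compare active USP7, catalytically dead USP7 and no enzyme at matching mCherry levels. A bright original dead fusion confirms the diagnosis. With R35Q, look for a dim dead fusion and a bright active one, then retest your existing vial. If separation remains poor, try E103Q in place of R35Q.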